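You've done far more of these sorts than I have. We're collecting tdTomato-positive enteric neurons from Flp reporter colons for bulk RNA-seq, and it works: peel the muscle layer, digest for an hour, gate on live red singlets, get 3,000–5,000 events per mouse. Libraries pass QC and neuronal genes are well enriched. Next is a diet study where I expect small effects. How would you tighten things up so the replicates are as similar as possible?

Your prep works, so I'd concentrate on batch effects and handling.

1. Balance diets within every sort day, randomize order, and prepare all libraries together.
2. Match age, sex, colon segment and harvest time. Use at least four cages per diet, ideally six, and treat cage as the experimental unit.
3. Keep one enzyme lot and fixed timings, with everything cold outside digestion. Pilot actinomycin D at 5 µg/mL to limit dissociation-induced transcription.
4. Sort a fixed number, say 2,500, directly into lysis buffer with a 100 µm nozzle and unchanged gates, then freeze immediately.
5. Include sort day in the model, and check Sox10, Plp1, Myh11 and Pecam1, since variable glial, muscle or vascular carryover can mimic a diet effect. If your reporter is Ai65F, gut vessels can be red without Flp, so check your gate against a reporter-only colon.

Use the variance in your existing libraries to set the final sample size.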